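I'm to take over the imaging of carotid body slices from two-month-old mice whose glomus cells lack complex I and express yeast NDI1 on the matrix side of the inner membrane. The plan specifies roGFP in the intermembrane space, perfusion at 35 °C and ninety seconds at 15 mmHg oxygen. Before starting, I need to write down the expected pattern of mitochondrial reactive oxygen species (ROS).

The wild-type pattern is up in the intermembrane space and down in the matrix. Can I just copy that? These cells get the job done with a different machine, and matching the main reaction doesn't mean matching the side reactions. A substitute can release its by-products somewhere new, and if they travel, a detector in the traditional spot may never show the difference.

My substitute faces the matrix, and my detector is across the membrane from it. Orientation only tells me where to look. The direction is something I have to know: in glomus cells with NDI1, acute hypoxia raises matrix ROS. Probably reduced ubiquinone piles up and stalls the enzyme, whose leak outweighs the declining output of the matrix dehydrogenases. Peroxide may then seep outward. I'd see the familiar intermembrane rise and write "normal pattern restored", with half the pattern upside down.

So my prediction is a rise in both compartments, and I need matrix-targeted roGFP to see what distinguishes this rescue. I'll make sure no GFP reporter accompanies NDI1, then follow each cell through baseline, hypoxia and recovery, finishing with 0.1 mM hydrogen peroxide to check the probe. Read before reoxygenation, the background-subtracted matrix F400/F484 ratio should be below baseline in wild type and plain knockouts, and above it in my rescued cells.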